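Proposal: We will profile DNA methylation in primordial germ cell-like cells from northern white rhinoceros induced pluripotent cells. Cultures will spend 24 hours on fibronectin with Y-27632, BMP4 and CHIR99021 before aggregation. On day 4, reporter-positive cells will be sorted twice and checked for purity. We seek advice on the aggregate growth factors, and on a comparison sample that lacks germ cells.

Review: Somatic contamination is the usual objection to such profiles, but double sorting with a purity check answers it. My concern is that the cells receive an inducing signal before the stage normally credited with induction.

Leaving an ingredient out creates a blank only if nothing else delivers it. In protein synthesis mixtures assembled from purified parts, omitting a nucleotide-converting kinase leaves plenty of its activity, because other components bring it along as an impurity.

Here the other source is probably the preinduction. If the applicants make their comparison sample in the customary way, by withholding aggregate BMP4, it could be rich in germ cell-like cells, and real methylation differences would be understated. Separately, further BMP4 can suppress induction after exposure to BMP4 and a WNT agonist. That rests on a single line, but the customary 200 ng/ml could leave them short of DNA.

I recommend a pilot at 0, 10, 50 and 200 ng/ml, with SCF, EGF, LIF and the other additives held constant. BMP4-free aggregates should compete as a production condition and must not serve as the negative control. Set gates on undifferentiated and reporter-free cells, and use the undifferentiated cells as the comparison sample. Choose the dose by purity and positive cells per aggregate, and verify SOX17, TFAP2C and NANOS3 before making libraries.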